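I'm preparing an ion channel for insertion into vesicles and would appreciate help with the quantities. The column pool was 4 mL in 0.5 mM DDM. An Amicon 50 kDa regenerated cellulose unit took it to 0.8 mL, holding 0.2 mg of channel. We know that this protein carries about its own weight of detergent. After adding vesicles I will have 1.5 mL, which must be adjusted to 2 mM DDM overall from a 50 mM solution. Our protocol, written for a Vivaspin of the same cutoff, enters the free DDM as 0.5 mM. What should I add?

You will need about 26 µL, whereas the protocol's figure would lead you to add about 46 µL. Equal cutoffs do not make two concentrators interchangeable. A 50 kDa polyethersulfone Vivaspin lets dilute DDM through with hardly any buildup, but your cellulose unit holds back a good part of it. Nor can you assume that the 70 kDa micelles all stay behind, because their mass does not tell you what a device will retain.

First, describe the unit with an empirical factor, cf, running from zero for no change in concentration to one for total retention. About 0.6 suits your Amicon with DDM near 0.5 mM and a four- to fivefold reduction. This choice has the largest effect on your answer, and you must revisit it if the device, detergent or starting concentration changes.

Next, apply final = initial × [1 + cf × (n − 1)], with n as the fold concentration. You get 0.5 × [1 + 0.6 × 4] = 1.7 mM, over three times the protocol's value. In 0.8 mL, that is 1.36 µmol.

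Then count the detergent riding on the channel, which is retained with it. At 511 g/mol, 0.2 mg of DDM adds 0.39 µmol, making 1.75 µmol altogether.

The addition equals (target concentration × mixture volume − amount present) / (stock concentration − target concentration). Here that is (2 × 1.5 − 1.75) / (50 − 2) = 0.026 mL.

Before committing the channel, run 4 mL of plain DDM buffer down to 0.8 mL in a matching unit. The suggested factor has little replication behind it, and laboratories differ. Detergent in the retentate and filtrate should sum to what you loaded, and your own factor is (final − initial) / [(n − 1) × initial].

Proton NMR is a suitable assay above roughly 0.2 mM. Integrate the single maltoside proton at 5.34 ppm against 1 mM DSS on a per-proton basis, then correct for dilution. Avoid the alkyl signals, which overlap with protein. If possible, measure the channel sample too, as lipid, abundant protein or a fouled membrane may increase retention.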